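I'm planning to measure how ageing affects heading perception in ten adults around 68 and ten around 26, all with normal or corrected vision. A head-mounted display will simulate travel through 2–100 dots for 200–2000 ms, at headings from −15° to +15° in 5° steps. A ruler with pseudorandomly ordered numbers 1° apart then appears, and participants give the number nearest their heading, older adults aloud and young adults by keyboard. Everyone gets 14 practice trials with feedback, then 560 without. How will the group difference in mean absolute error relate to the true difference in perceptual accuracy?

The measured error combines perceptual error with error in reporting, so what matters is whether reporting differs enough between groups to distort the comparison. Older adults might find the headset or ruler harder to use. However, they only have to read a number aloud, with corrected vision, after practice and with no stated deadline. Misjudging by one tick on a tenth of trials would add at most 0.1°, whereas errors with sparse, brief flow are likely to be several degrees, and an age difference plausibly a degree or more. Substantial inflation would require frequent reporting failures, which is unlikely if the labels are legible.

The response methods also differ. Because the numbers are shuffled, a typing slip or misheard number can land far from the intended position, and young adults may be typing without seeing the keys. As a rough estimate, a 1% excess of slips costing 15° each would add 0.15° to their mean, slightly narrowing the gap. This matters only if the true difference is tiny or slips are common. Shuffling also usefully prevents either group from simply repeating favorite numbers.

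The group difference in mean absolute error should therefore approximate the true difference in heading accuracy under these conditions, probably within a few tenths of a degree. An older-group excess of a degree or more can reasonably be read as poorer heading perception. A few trials reporting the position of a visible marker would confirm that reporting error is small in both groups.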